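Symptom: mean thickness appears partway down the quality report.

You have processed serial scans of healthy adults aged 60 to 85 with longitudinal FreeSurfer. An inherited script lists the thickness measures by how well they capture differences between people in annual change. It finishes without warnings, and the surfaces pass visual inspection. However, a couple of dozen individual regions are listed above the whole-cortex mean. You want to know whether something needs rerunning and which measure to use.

Likely cause: Probably nothing is broken. Mean thickness normally falls around the median region or somewhat higher. Averaging cancels local errors, but it cancels local differences in true thinning in roughly the same proportion. Nor should the mean come last, because although motion and scanner errors extend across the cortex, real thinning does too.

Check: Rebuild the figures for every measure.

1. Confirm that the script reads the longitudinal outputs. Cross-sectional outputs can cost roughly a quarter of the zero-to-one reliability scale.
2. Trace the slope variance, S. It should come from comparable adults with at least four scans over more than four years. Remove nonlinear age, sex and scanner effects, fit personal slopes in percent per year, and take their variance. Expect about 10% inflation from noise and some deflation from selective dropout. Reject raw two-year slopes, which mostly reflect noise.
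3. Trace the error variance, E. It should equal half the variance of paired percentage differences from rescans days to weeks apart. Replace same-session pairs, which can hide error.
4. Recompute reliability as S/(S + E/T), with T the sum of squared deviations of scan times from their mean. Only S/E determines position, so print both. The mean will probably have a smaller E and a smaller S than most regions.
5. Repeat with S and E from other cohorts. For anyone with three or more scans, also compare the squared slope standard error with E/T. A large overall mismatch suggests unsuitable rescans, nonlinear change or errors that are not independent across visits.

Action: Do not adopt the top region on the strength of one report, because the order shifts considerably between datasets. Keep the mean if it suits your question and its absolute reliability is adequate. Otherwise, extend follow-up, which helps far more than adding scans within the same period.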